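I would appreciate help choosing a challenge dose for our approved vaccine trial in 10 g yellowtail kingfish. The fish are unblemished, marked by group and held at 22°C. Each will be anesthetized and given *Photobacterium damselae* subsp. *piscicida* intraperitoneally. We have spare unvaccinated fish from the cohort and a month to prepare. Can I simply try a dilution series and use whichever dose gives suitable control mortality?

Titrating until enough controls die is the usual approach, and it falls short when intact kingfish receive a brief bath. The bacterium apparently struggles to cross their skin, so deaths stay few and erratic unless a small tail cut provides entry. Your inoculum goes directly into the body cavity, where mortality does depend on dose. Go ahead with the dilution series, without adding a cut.

About three weeks ahead, inject spare fish with equal volumes of tenfold dilutions, using about 20 fish per dose across two tanks. Begin very low, since around ten injected cells can be lethal. Confirm doses by plate count, and include fish given sterile diluent. Choose the dose killing roughly 60–80%.

For the main trial, inject all groups identically with the operator blinded, and place equal numbers from each in every tank. Euthanize moribund fish, and check them and survivors by kidney culture and PCR. Relative percent survival is 100 × (1 − vaccinated mortality/control mortality), and here it describes protection once bacteria are past the skin.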